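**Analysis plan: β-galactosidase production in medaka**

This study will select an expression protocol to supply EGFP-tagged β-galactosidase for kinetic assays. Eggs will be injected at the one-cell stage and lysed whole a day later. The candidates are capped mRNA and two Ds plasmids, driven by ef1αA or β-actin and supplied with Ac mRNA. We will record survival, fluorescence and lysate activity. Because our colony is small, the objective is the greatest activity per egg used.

Each construct will be evaluated in both yolk and cytoplasm, without averaging across sites. A cytoplasmic screen alone would probably show a tie, because only ef1αA benefits substantially from yolk delivery. We will rank the six combinations by background-corrected activity per positive egg × survival fraction × fraction of survivors that are positive.

Our default for production will be ef1αA plasmid with Ac mRNA in the yolk. We anticipate roughly 3.5 times its cytoplasmic activity, or about threefold after additional deaths. Supporting evidence is narrow, so adoption depends on confirming an advantage for this enzyme.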